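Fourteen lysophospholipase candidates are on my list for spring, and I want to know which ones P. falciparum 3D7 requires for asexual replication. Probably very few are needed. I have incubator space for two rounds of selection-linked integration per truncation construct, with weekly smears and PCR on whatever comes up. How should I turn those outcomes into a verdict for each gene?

I can call growing lines dispensable once I confirm truncation before the functional region and no wild-type locus. Empty flasks get "undetermined". Very roughly a sixth of dispensable 3D7 phospholipases resist this approach despite repeats, so they could easily be most of my failures. Those genes go on my DiCre shortlist unless verified knockouts exist. I will excise the catalytic region, confirm by PCR and protein loss where detectable, and watch four cycles beside uninduced controls. I will write "essential" only where verified loss stops replication.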